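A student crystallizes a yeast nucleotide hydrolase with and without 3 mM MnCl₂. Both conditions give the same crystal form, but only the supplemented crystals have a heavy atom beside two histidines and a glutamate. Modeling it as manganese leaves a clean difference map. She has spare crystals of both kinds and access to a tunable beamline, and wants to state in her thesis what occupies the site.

**Question 1. Would a large jump across the Mn edge justify calling this a manganese site?**

It would show only that some manganese is there. With half manganese and half zinc, the signal rises from about 0.75 to 2.45 electrons, still roughly threefold. Zinc from reagents, labware or protein generally binds these ligands more tightly and can predominate even when filling requires MnCl₂. Clean refinement can conceal this, so she must also examine the site at zinc's edge.

**Question 2. What should she collect and calculate?**

She should list candidates from emission spectra of both kinds of crystal at about 12 keV, then scan their edges, always including zinc. To locate the metals, she collects low-dose anomalous data on one supplemented crystal around each edge: 6.50/6.60 keV for Mn, 9.60/9.70 for Zn and, if present, 7.07/7.17 for Fe.

From anomalous difference maps sharing phases and resolution, she obtains A = f″(S) × site peak / mean peak of well-ordered sulfurs. This avoids comparing noise-dependent σ heights. Sulfur's f″ is 0.8 for the Mn pair and 0.4 for the Zn pair. She then fits the occupancies m (manganese) and z (zinc):

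A(6.50) ≈ 0.5m + 1.0z

A(6.60) ≈ 3.9m + 1.0z

A(9.60) ≈ 2.1m + 0.5z

A(9.70) ≈ 2.1m + 3.9z

**Question 3. What may she conclude, and how can she check it?**

Jumps at both edges establish a mixture, although weak sulfur peaks and differing B-factors leave the proportions approximate. A single-metal claim needs adequate data with no competing jump and is otherwise provisional. Growing the same form with 10 µM ZnCl₂ alongside 1 mM MnCl₂ should strengthen zinc's relative signal, whereas millimolar zinc may precipitate her protein. Too little is known about the frequency of zinc intrusion to predict her answer, and her data will show neither its source nor the metal bound in living yeast.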